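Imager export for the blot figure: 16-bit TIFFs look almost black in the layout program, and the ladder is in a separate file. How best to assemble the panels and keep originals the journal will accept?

Set the display range in Fiji and export 8-bit copies for layout. Your TIFFs are almost certainly fine: they look black because the signal occupies a small part of the 65,536 available levels.

First put the native imager files and 16-bit TIFFs in a read-only folder. On duplicates, adjust brightness and contrast linearly across the whole blot, keeping faint bands and some grey background visible. Record the limits, invert if needed, convert to 8-bit and save as TIFF. Quantify only from unsaturated originals.

If the ladder was captured without moving the membrane or changing the zoom, align the two full frames and mark the sizes before cropping. Check the pixel dimensions, since binning often differs between captures. The imager's own merge function is easiest if you have it. Ticks and kDa labels are enough in the figure.

Assemble in Illustrator or Inkscape with editable text, usually 7 to 8 point, and images at 300 dpi or more at final size. Box separate blots and mark any removed lanes with a dividing line and a note in the legend.

Make the supplementary PDF as you go, showing each uncropped blot with its ladder, lane labels and cropped region outlined. Many journals require this, though check yours for the format.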